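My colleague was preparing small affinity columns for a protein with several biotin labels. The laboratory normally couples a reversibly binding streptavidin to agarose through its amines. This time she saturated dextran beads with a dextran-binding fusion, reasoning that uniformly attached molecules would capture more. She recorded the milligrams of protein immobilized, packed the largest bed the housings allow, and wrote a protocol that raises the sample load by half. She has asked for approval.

The higher load is not yet justified. Her reasoning concerns each molecule, but a column's capacity also depends on how many molecules it contains. Fusion beads can saturate at around a third of the molar density of well-coupled agarose. Even with each ligand binding half as much again, she should then expect about half the old capacity.

She should convert both loadings to nmol of tetramer per ml of settled resin, counting the anchor and linker in the fusion's mass. Capacity in mg/ml is then density × two usable sites × efficiency × target kDa ÷ 1,000. Reasonable starting efficiencies are 0.5 for coupling and 0.75 for anchoring.

Because the bed cannot grow, she should take the resin with the larger product and load it to 80%.

The evidence is narrow, and sparse coupling could reverse the order. Before approval, she should overload a column for 30 minutes, calculate input minus flow-through and washes, and confirm that the bound protein elutes.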